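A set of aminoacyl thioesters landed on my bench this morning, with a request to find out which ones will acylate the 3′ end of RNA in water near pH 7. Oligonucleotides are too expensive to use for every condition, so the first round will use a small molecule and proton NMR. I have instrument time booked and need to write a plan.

My first move is to choose an unprotected nucleoside as the acceptor. A 5′-monophosphate would dissolve better and look more authentic, but it reacts so much less that I would risk false negatives. The likely cause is a higher diol pKa from its extra charge. Real RNA ends have a diester there, and diesters keep pace with nucleosides. My instinct to protect the primary alcohol is also misplaced, because it hardly reacts here.

I will start with adenosine at 20 mM and drop to 2 mM if it will not dissolve. Each donor, with its amine unacylated, goes in at 200 mM in 0.5–1 M MES, pH 6.5. After following the tubes for at least a day at room temperature, I will score the share of total H1′ signal belonging to the 2′-, 3′- and bis-esters.

Experience elsewhere is mixed, so an AMP tube will test my choice. Deoxy and dideoxy controls will test diol selectivity. I will leave close rankings undecided until I have retested those donors on duplex RNA.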